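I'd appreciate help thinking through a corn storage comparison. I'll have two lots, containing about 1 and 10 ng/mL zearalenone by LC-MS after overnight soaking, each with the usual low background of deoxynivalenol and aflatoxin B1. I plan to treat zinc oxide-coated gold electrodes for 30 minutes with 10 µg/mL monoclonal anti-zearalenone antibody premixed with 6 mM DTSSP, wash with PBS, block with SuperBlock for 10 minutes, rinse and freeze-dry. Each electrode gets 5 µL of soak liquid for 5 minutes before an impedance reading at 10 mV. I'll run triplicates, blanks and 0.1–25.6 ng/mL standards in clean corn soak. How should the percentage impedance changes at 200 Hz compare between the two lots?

Let's start with whether the other toxins could pass for zearalenone. Deoxynivalenol and aflatoxin B1 have very different structures, so a monoclonal should barely recognise them. They would need to mimic several ng/mL of zearalenone to erase our gap, which is implausible at low background levels. Blocking limits direct adsorption, and a similar background affects both lots alike.

Next we have the coupling. DTSSP exceeds antibody by roughly 90,000-fold, so it could modify binding-site lysines and compete for the surface. That may cost sensitivity, but it affects all electrodes alike. Only a near-total loss of activity would hide a tenfold difference, and our standards would show that as a flat curve.

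Could the sites fill up? Our concentrations are about 3 and 30 nM, so the upper one may approach saturation. That would compress the difference, but erasing it would require saturation already at 1 ng/mL, which is less likely and would also show in the standards.

We should expect the 10 ng/mL lot to give the larger percentage impedance change at 200 Hz, in the same direction as the 1 ng/mL lot but well short of ten times as large. We then read concentrations from the corn-soak curve, diluting with clean soak if the higher lot reaches the plateau.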